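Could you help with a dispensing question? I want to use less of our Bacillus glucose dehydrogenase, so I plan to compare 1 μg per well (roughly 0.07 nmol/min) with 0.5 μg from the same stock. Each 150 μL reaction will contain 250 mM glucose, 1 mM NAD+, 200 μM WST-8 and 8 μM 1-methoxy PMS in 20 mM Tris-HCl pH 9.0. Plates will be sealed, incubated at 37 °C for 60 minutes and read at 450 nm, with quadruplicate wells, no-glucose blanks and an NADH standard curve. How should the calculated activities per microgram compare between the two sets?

The activities per microgram should be about the same, roughly 0.07 nmol/min/μg, with the 0.5 μg wells giving half the blank-corrected signal.

Over 60 minutes, 1 μg will produce about 4.2 nmol of NADH, equivalent to 28 μM formazan, and 0.5 μg will produce about 2.1 nmol, or 14 μM. Those correspond to absorbances of roughly 0.4 and 0.2, depending on path length, both comfortably within the reader's range.

A single endpoint could mislead if the wells with more enzyme ran short of reagent and slowed first. However, each well holds 30 nmol of WST-8, so you will use only about 14% or 7% of it. Glucose consumption is around 0.01%, and NAD+ is regenerated as the PMS passes electrons to the dye. The acid produced is also negligible against 20 mM Tris.

The enzyme could lose some activity during an hour at pH 9, which would put both hourly averages below the initial rate. The same fractional loss in each set cancels from your comparison. To separate them, stability would have to change appreciably over just a twofold dilution, for example through subunit dissociation, and with identical buffer, cofactor and abundant glucose I would expect any such difference to be modest.

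Subtract the blanks, convert to nanomoles with your NADH curve, and divide by 60 minutes and the enzyme mass. Using 0.5 μg should serve you well.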